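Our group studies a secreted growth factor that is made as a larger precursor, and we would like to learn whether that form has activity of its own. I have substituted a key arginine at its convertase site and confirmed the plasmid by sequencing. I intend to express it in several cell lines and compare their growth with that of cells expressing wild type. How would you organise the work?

The usual approach is to call the mutant uncleavable and assign all its effects to the precursor. However, each line has its own proteases, and some may cut elsewhere. GDF15 R193A resists processing in SW480 but still gives mature-sized protein in Caco-2. A second motif at residues 209–212 might explain this, although that is untested, and nobody should assume that every protein behaves alike.

Begin by marking every pair of arginines separated by two residues, including those in the mature domain. Estimate the products at 0.11 kDa per residue, plus tags and glycans, and make sure your antibody would detect them.

Most importantly, put empty vector and C-terminally tagged wild type and mutant into every intended host, ideally alongside one where the mutation is known to work. Blot the conditioned medium, since lysates can conceal processing. Compare mature/(mature + precursor) between constructs within each line.

Interpret growth effects as precursor activity only where mature protein is negligible. Elsewhere, change hosts or mutate the suspected backup site too, then recheck both secretion and cleavage.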